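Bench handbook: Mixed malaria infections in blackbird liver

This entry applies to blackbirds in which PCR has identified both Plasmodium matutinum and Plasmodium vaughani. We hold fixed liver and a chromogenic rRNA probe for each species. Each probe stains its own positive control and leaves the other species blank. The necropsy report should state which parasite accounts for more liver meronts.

A meront is counted only when enough probe binds, and even validated probes can leave some unstained. Comparing species counts alone therefore favours the better-detected parasite.

1. For every bird, stain consecutive sections with the matutinum, genus and vaughani probes, because losses vary between specimens.
2. Measure their respective densities, A, G and B, in matching regions. Repeat the genus stain to gauge sampling variation.
3. Record any shortfall, 1 − (A + B)/G, as unassigned, since it could belong to either species.
4. Call a species predominant only if its density clearly exceeds half of G, so that unassigned meronts cannot reverse the verdict.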